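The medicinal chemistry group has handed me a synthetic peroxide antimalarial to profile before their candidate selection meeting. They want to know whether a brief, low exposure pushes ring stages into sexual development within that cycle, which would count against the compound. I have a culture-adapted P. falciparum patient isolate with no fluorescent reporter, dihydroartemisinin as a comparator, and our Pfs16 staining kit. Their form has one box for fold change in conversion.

Normally I would compare Pfs16-positive fractions, but after rings encounter dihydroartemisinin that fraction can increase within the cycle with no detectable gain in gametocytes. My comparator could therefore look like an inducer when it is not. The evidence is slim, and nobody can assume it applies to this peroxide or isolate, so I will run staining and morphology from the same cultures.

I need exposures that leave most parasites alive in unblocked wells. I will pulse on day 0, wash, and add N-acetylglucosamine. Each arm gets its own parasitaemia count on day 1, ahead of schizont rupture. The staining aliquots get ML10 and are fixed at about 48 hours.

The deciding count comes on day 4, when I will score Giemsa smears for clearly elongated or D-shaped gametocytes and leave out doubtful round cells. Conversion is that gametocytaemia divided by day-1 parasitaemia, times 100. Later smears of all arms will reveal delay, although killed gametocytes would still be missed.

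The box gets the compound-to-vehicle ratio from morphology, with gametocytaemias attached. Any rise in Pfs16 alone goes in a note as unconfirmed.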